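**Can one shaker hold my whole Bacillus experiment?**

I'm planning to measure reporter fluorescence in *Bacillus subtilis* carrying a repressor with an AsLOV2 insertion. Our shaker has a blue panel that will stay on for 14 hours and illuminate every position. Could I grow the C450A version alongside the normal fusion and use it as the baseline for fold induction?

An endpoint reading of a stable reporter builds up over hours of expression, so your baseline will reflect any change in repressor activity during the night. C450A doesn't rule such a change out. In *E. coli*, AraC with that same mutant insert goes from active to off under 16 hours of constant blue light at only about 6 W/m², probably because the domain still reaches its lit state. Your repressor could behave differently, but if it responds too, your fold induction will be misleading.

One shaker is enough:

1. Split cultures of the C450A strain and a strain with the uninserted repressor into paired tubes.
2. Cover one tube per pair with foil, keeping aeration equal.
3. Run all 14 hours at your real panel setting.
4. Compare fluorescence per unit of cell density within each pair.

If only the C450A pair differs, drop it as your light-insensitive control. Keep it in that role only if its two tubes agree. Either way, add a foil-covered tube of the normal fusion and make that your denominator.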